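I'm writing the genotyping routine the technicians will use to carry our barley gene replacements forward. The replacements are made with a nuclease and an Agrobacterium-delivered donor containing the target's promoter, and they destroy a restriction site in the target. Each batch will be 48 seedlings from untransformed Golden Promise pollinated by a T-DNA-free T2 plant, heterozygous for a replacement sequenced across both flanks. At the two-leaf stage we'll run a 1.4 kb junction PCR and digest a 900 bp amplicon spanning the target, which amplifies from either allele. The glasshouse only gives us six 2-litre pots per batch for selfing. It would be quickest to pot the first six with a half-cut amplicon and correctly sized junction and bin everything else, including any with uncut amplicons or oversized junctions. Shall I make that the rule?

The pollen should carry either the replacement or the unmodified allele, while every egg supplies a wild-type copy. About 24 of 48 seedlings should therefore be heterozygous, and finding fewer than six is very unlikely with normal transmission. Accidental selfing of the mother gives fully cut, junction-negative plants, which the rule rejects.

A donor copy elsewhere in the genome could mimic a replacement, particularly as it shares the target's promoter. However, the father is T-DNA-free and his replacement has been sequenced across both flanks, so there is little reason to suspect one. With no nuclease inherited, there should also be no fresh editing of the maternal allele.

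That makes the unusual seedlings poor candidates for scarce pots. A wholly uncut amplicon cannot be a straightforward homozygous replacement in this cross, and more probably reflects a failed digest, allele dropout or a sample mix-up. An oversized junction would suggest an artefact or a rearrangement, and neither is wanted when the aim is to maintain a verified allele. Discarding an occasional good plant costs nothing when carriers are so plentiful.

In the tube, strands from the two alleles can reanneal into heteroduplexes that resist digestion, so a true heterozygote may look more than half uncut. Conversely, partial digestion could make a wild-type plant look heterozygous, but that plant would fail the junction PCR. Taking the first six introduces no important bias, since all qualifying seedlings should carry the same replacement, and selfing should give about a quarter homozygotes.

The rule is sound and can be adopted with high confidence. Technicians should pot the first six with a correct 1.4 kb junction and a half-cut amplicon, defined as both cut and uncut bands being present regardless of relative intensity, and bin the rest.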